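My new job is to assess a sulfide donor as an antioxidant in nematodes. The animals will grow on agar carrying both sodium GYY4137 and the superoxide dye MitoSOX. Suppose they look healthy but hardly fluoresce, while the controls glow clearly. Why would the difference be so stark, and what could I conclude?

I couldn't conclude that superoxide fell, although it might have. This donor can quench MitoSOX on a shared worm plate, and the chemistry behind that is unknown.

I'll compare dye plus donor against dye plus vehicle on seeded plates lacking animals, reproducing my preparation and timing and subtracting matched dye-free blanks. If the donor lowers that signal, I'll shelve the worm readings. Staining after treatment and washing is my first option, though it may not work. I'll withhold the antioxidant claim until that approach or an independent sensor is validated with this donor.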